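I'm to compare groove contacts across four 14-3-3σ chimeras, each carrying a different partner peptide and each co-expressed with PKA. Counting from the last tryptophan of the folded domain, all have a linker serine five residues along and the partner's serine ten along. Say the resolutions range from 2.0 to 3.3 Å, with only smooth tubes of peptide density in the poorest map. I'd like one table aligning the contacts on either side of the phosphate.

I should assign the bound residue in every groove before aligning anything. A linker can enter a neighboring dimer's groove backwards and put an apparently phosphorylated serine in the pocket. That has only a single low-resolution structure behind it, but if it happened here, copying one peptide across the series would make me tabulate linker contacts as partner recognition.

I'll use maps calculated without peptide. Wherever the motif's side chains are clear, the assignment is settled. Elsewhere I'll generate symmetry mates and follow each tail from its tryptophan, numbered zero, allowing for pockets that hold only sulfate.

At 3.8 Å per residue between alpha carbons, serine five reaches at most 19 Å and serine ten 38 Å. A gap above 19 Å excludes five for that tail. A shorter gap permits both, since the tether can loop.

For the smooth tubes, I'll refine both serines in both directions with identical settings and compare omit maps. Grooves with the intended motif running forwards go into the table, and unresolved ones get marked ambiguous.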